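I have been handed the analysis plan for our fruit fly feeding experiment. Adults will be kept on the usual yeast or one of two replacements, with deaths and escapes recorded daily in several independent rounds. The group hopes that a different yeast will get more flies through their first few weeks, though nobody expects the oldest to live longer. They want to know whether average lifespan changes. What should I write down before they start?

Each death record comes from a daily risk that changes with age. If yeast lowers that risk only in young flies, the curves will separate and then rejoin. My usual logrank test weights all death times equally, so late deaths could dilute or cancel a real gain.

That argues for generalized Wilcoxon. I am borrowing this reasoning from worm diets, though, so I need a pilot. I will plot daily mortality, −ln(1 − deaths/number at risk), on a log scale. Parallel lines or late separation would favor logrank.

If the gap is early, I will prespecify this for each replacement against the control, using R's survival package:

`survdiff(Surv(day, dead) ~ yeast + strata(round), data = pair, rho = 1)`

This weights each death time by pooled survival. I will censor escapes, correct for two comparisons, and also show logrank (`rho = 0`), keeping my primary test whichever p-value is smaller.

Neither p-value limits how many days were gained. For that I need the Kaplan-Meier mean difference and its confidence interval. The age at 75% mortality will describe later survival.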